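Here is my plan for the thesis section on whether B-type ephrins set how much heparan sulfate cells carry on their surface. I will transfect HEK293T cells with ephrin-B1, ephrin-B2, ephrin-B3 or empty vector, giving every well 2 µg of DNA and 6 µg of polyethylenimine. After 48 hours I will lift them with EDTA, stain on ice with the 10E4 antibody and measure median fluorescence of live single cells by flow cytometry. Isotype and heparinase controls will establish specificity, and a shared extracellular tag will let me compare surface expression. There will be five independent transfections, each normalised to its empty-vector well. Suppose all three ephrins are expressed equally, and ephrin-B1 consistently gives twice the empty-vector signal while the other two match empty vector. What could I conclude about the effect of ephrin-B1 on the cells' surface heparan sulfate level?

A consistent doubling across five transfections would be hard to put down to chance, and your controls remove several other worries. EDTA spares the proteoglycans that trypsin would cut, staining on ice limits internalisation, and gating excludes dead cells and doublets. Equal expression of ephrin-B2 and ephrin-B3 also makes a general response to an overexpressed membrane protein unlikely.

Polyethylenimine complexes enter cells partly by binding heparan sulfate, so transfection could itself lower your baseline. Would giving every well the same dose cancel that? It would only if the loss were the same whichever protein the cells made. If ephrin-B1 slowed the uptake of proteoglycans, or hastened their return, its wells could keep their normal staining while all the others fell to half. You would get a reproducible doubling, specific to ephrin-B1 and sensitive to heparinase, from a protein that might do nothing to the resting level. Normalising to empty vector hides the distinction, and I cannot tell from the plan how large any loss would be at two days.

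The result would therefore show higher 10E4 staining after polyethylenimine transfection, without establishing that ephrin-B1 sets how much heparan sulfate cells normally carry. Stain untransfected cells alongside each experiment, and deliver the same plasmids with Lipofectamine at comparable tag expression. Cationic lipids can also engage proteoglycans, so that comparison counts only if its empty-vector cells stain like the untransfected ones.

If ephrin-B1 merely brings the polyethylenimine wells back towards normal, describe a reagent-dependent preservation of staining. Reserve the thesis claim for an increase that appears with both reagents and exceeds the untransfected cells.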